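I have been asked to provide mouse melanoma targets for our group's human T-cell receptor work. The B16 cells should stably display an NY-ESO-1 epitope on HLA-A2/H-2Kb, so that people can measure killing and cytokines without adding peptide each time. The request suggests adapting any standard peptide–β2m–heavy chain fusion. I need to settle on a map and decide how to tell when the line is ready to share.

“Any standard fusion” is the part I can't follow. With this epitope and hybrid on B16, trimers containing mouse β2m and either Y84A or a disulfide trap provoke no response from T cells that readily kill peptide-pulsed cells. If I handed out such a line, people could conclude that perfectly good receptors were inactive.

There is a design that gives specific killing and cytokine release. It differs in several places at once, and I can't say which differences count, so I won't pick among them.

First comes the map. From the N-terminus, I need the human β2m leader, the epitope, a 15-residue glycine-serine linker with no cysteine, mature human β2m, a 20-residue glycine-serine linker and the heavy chain with its membrane anchor.

Second, the heavy chain takes α1 and α2 from HLA-A2 and α3 from H-2Kb, so that it engages mouse CD8. Counting from the mature protein, I leave tyrosine 84 alone and introduce H74L.

Third, I'll stain the cells for human β2m. That confirms surface expression, but I need T cells to demonstrate recognition.

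Fourth, I'll make a companion line with an irrelevant epitope in the same trimer. Anyone comparing receptors should also get a nearly nonbinding one, since poor receptors can show some response to the working design.

Fifth, I'll make B16 expressing the untethered hybrid. Pulsing these with 10 µM NY-ESO-1 peptide works at two T cells per target, and the C9A variant avoids unwanted disulfides. I'll pretreat both these and the trimer cells with IFN-γ and test one batch of T cells on each. If specific killing appears only with pulsing, my construct is the thing to investigate.

I'll release the three lines as a set once the NY-ESO-1 trimer cells are specifically recognized.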